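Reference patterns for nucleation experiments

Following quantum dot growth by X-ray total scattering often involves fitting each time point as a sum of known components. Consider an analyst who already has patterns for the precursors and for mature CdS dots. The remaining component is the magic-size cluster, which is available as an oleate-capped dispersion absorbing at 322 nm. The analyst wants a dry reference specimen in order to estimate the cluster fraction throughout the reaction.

The reference should be synthesized afresh from cadmium phenylacetate. Purifying the oleate stock can convert part of it into dots, and a reference containing dots causes the fit to credit their signal to clusters.

The oleate recipe is adapted to the new precursor, with heating stopped before dots nucleate and incubation continued until absorption levels off. Washing is kept minimal and tested on an aliquot, including with an aprotic antisolvent, because alcohols can favor the 311 nm isomer. Through every wash and drying, the band must hold its position and roughly 10 nm width without gaining longer-wavelength absorption.

Temperature requires equal care during vacuum drying, storage and exposure. Even a solid can pass from the 322 to the 311 nm isomer at 15 °C and return at 50 °C. The analyst therefore times this change and measures well before it matters.

Because the ligand's benefit rests on qualitative evidence that differs among laboratories, each reference needs verification. Its spectrum should be unchanged after scattering, and its sharp pair correlations should vanish by 10–20 Å.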